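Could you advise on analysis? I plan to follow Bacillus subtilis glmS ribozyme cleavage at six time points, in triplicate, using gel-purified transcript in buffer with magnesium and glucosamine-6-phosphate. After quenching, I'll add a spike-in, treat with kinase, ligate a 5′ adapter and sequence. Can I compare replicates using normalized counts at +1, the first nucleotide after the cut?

Counting at one position with a chemically selective method invites a question: could the product take another form and escape the tally? That happens in B. subtilis lacking RNase J1. An unidentified activity removes two nucleotides from the ribozyme's 5′-hydroxyl product, so monophosphate libraries peak at +3, and a +1 count misses the cleavage.

That shift needs the cell's trimming activity, however, and your reaction contains only purified RNA and small molecules. The product stays at +1, where your kinase step makes it ligatable. Go ahead: divide each +1 count by its spike-in count, fit each time course separately, and compare the three rates.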